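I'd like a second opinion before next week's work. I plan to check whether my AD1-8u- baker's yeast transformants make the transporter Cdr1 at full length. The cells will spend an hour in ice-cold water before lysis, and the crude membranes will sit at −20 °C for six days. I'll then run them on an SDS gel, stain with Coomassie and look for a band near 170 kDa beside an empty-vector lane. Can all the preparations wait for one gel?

Yes, freeze them and run them together as planned. That handling matters for ATPase measurements: in crude AD1-8u- membranes, cold-water starvation followed by −20 °C storage makes the proton pump Pma1 undetectable at pH 7.5 and costs roughly half of Cdr1's activity. You are looking for a band on a denaturing gel, which requires no working enzyme, and frozen aliquots remain suitable for that. Measure total protein, load equal amounts beside a size marker, and keep the transformants that show the expected band where the empty-vector lane lacks it.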